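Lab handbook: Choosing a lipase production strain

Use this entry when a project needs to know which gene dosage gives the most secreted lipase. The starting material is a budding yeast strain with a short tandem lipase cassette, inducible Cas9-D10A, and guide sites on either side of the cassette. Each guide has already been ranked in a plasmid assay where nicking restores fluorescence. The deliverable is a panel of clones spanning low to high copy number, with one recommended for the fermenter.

Most people would start by coexpressing the two brightest guides. That can stall expansion, leaving a panel too narrow to reveal the best dosage.

1. Retest guides singly in the finished strain, because a site's position can change its strength.
2. Assign a strong guide to one flank and a moderate guide to the other, aiming for a third to half of the strong rate. Unequal nicks can reinforce each other, whereas two strong ones may interfere.
3. Try a weak partner as well. The supporting evidence is limited, and no ideal ratio is known.
4. Retain a replication origin within the repeat, since this helps expansion.
5. Induce triplicates for about three days beside single-guide and no-guide cultures. Compare (final copies − initial copies) / generations by qPCR, so that growth differences do not mislead you.
6. Isolate clones from the fastest pair. If expansion stalls, weaken one side before extending induction.
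7. Verify the arrays with long reads and recommend a clone by lipase activity, because yield may peak at intermediate dosage.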